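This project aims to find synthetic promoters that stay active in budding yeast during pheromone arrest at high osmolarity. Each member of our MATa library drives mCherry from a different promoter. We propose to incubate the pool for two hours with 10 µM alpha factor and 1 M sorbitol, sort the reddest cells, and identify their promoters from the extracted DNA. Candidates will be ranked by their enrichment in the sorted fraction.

We will substitute 0.75 M KCl for sorbitol. With pheromone present, sorbitol can kill around a third of cells, several times the loss expected with KCl. Dead cells can fluoresce red and still yield DNA, so sorting on brightness alone could enrich inactive promoters. Because the evidence comes from one strain background, we will first measure the fraction of our pool that stains with 0.01% methylene blue after the combined treatment. During sorting, we will exclude dead cells with a viability dye spectrally separate from mCherry and report the fraction removed.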